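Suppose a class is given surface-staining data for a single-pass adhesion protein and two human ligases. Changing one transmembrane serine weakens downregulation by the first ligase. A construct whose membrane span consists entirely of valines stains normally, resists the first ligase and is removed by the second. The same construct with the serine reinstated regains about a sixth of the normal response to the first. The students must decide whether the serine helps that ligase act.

Start by comparing the all-valine construct with its serine-restored partner.

1. What does that pair show? The serine recovers some downregulation, and a small rescue counts when only one residue is returned.

2. When would the point mutant mislead? It would overstate the requirement if a featureless segment were still susceptible. Here that segment resists, while remaining on the surface and responsive to the second ligase.

3. Is another experiment necessary? No, the ordinary reading holds. Conclude that the first ligase depends on the transmembrane sequence and that the serine contributes.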